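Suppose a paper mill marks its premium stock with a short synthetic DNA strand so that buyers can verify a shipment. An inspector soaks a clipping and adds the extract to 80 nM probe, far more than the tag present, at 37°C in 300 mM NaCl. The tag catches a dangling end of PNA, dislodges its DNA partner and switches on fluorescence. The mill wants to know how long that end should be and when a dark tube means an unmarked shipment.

Many of you will answer six bases and half a minute, since all-DNA displacement tops out there at around 10⁶ M⁻¹s⁻¹. You may even expect PNA to do better because it grips so tightly. Follow that reasoning and the inspector could reject genuine paper.

Remember that PNA also grips the strand that has to leave. In this warm, salty buffer, displacement by DNA is slow and gains speed roughly exponentially all the way through a ten-base toehold. Give the mill all ten, because stopping at six could cost around tenfold. Whether more than ten helps is uncertain.

Even that probe will only approach 10⁵ M⁻¹s⁻¹. Divide 2.3 by the product of rate constant and probe concentration to get the wait for 90% signal. At 80 nM, that is about five minutes if you are lucky, and sixteen at a cautious 3 × 10⁴ M⁻¹s⁻¹. Adding probe shortens the wait but raises background.

Rates for a new tag in paper extract remain unknown. Have the mill follow spiked extract for an hour before setting any rejection time.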